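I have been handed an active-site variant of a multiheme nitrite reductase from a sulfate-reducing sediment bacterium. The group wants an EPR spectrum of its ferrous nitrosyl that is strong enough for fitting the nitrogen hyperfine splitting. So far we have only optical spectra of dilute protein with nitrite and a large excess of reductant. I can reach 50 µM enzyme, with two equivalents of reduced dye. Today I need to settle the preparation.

An EPR signal counts only the hemes that still hold NO at the moment of freezing. Our optical samples had spare electrons to replace any nitrosyl that decayed. Mine will run out, so a leaky site could cost me half the signal or more. I can oppose that loss with excess free NO.

I will incubate the enzyme anaerobically at pH 7 with 2 mM nitrite and 100 µM dye for 30 minutes. Then I will add 30 equivalents of diethylamine NONOate, or 1.5 mM, from an alkaline stock that releases NO when neutralized. The tube will stay capped for roughly another hour before I freeze it. Variants can be that slow, probably because reduction is drawn forward by gradual release of the proximal ligand.

These timings are unproven for this organism. I will first rehearse the ratios with 10 µM enzyme in a capped 1 mm cuvette and adopt the time at which the heme spectrum plateaus. I will also freeze a portion before adding donor, since extra NO could shift the balance of five- and six-coordinate forms that I must fit.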